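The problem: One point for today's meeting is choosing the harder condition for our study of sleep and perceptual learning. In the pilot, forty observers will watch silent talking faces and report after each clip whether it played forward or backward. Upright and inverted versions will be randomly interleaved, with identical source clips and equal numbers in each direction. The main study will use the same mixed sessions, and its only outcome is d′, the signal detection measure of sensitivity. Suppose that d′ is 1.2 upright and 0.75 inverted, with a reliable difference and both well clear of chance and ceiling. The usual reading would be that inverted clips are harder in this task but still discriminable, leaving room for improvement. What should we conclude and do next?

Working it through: I need to work out whether anything besides difficulty could produce 1.2 against 0.75, and whether it would matter for choosing a condition.

Turning a face over does more than disrupt face processing. It moves the mouth to another part of the screen and reverses the vertical direction of jaw movements and blinks. Observers might therefore lose sensitivity because they look in the wrong place or misread familiar motion. That would matter if we were claiming a face-specific mechanism, but we only need a harder task, and any of these routes supplies one.

Playing a clip backward also reverses incidental cues, such as a head settling into position. Could those explain the gap? The source clips are identical across orientations and the directions are balanced, so neither condition has received more informative footage. The clips are silent, which removes reversed sound as a giveaway.

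Interleaving is the step I should look at hardest. It prevents observers from preparing for an orientation and may encourage one strategy or response criterion for both. A simple preference for answering forward is largely separated from sensitivity by d′. A strategy tuned to upright faces could really lower inverted sensitivity, so the gap might shrink in separate blocks. But the main study uses the same mixed sessions and the same outcome, so any cost of mixing belongs to the very task we will run. Mixing could also let learning transfer between orientations, but that would not change which starts out harder, and no claim about orientation-specific learning is being made here.

That leaves room for improvement. For an unbiased observer, these values correspond to roughly 73 and 65 percent correct. The inverted clips thus provide a usable signal with plenty of headroom, and the difference is reliable across forty observers. Whether sleep improves performance is for the main study to discover.

I am confident that the usual reading holds. I will tell the meeting that inverted clips are harder but discriminable in this task, and that we should adopt them as the harder condition and proceed as designed.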